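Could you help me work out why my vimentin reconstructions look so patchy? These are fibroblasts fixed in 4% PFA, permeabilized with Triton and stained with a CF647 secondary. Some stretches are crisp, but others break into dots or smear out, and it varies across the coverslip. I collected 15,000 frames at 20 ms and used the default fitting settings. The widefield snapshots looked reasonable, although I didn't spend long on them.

My first suspect is fixation, because vimentin can look fragmented after PFA in ways that widefield blur hides. The smears may be a separate problem, with overlapping blinks in dense bundles or filaments leaving the focal plane.

The quickest check is to compare good and bad stretches in the raw movie and a careful widefield image. Gaps present in both suggest fixation or labeling. A continuous filament with few blinks suggests undersampling, while crowded flashes or broad spots explain smearing. Also reconstruct the first and last thirds separately, since a shift between them means drift, which cross-correlation can correct.

For the next preparation, compare methanol at minus 20 °C for 5 to 10 minutes with fresh, prewarmed PFA for 10 minutes. Try the primary at your usual and double concentration overnight at 4 °C, with enough liquid to cover evenly and no drying. If both stay dotted, try another primary.

Your 15,000 frames may also be too few. Collect about 40,000 in fresh, sealed buffer, starting once blinks are separate and adding 405 nm light only as they thin out. Use thin cell edges in the center of the beam, with focus lock if available. Finally, check the pixel size and camera gain in your fitting settings, and try multi-emitter fitting on the smeared regions, which may rescue some existing data.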